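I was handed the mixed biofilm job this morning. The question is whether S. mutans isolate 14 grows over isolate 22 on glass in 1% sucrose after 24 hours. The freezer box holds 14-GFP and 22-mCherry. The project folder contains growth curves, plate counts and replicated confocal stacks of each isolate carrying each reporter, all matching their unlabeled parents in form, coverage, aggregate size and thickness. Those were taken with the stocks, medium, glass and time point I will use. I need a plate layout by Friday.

Could the colors mislead me? That happens when an unchecked construct makes one isolate clump, which growth and biomass readings can miss. With new strains, I would build both colors of each and image them singly first. But the folder already holds that comparison for these isolates under my conditions, and every version matches its parent. I will use the existing pair. I'll grow each alone and both mixed 1:1 at the same total inoculum, measure height, volume per area and overlap, and check side views to see which lies on top.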